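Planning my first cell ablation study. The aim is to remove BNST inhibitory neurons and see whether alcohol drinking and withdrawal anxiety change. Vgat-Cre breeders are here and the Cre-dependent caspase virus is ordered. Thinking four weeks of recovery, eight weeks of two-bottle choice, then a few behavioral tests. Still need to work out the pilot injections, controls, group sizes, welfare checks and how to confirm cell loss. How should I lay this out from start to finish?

Your main risk is epilepsy. Removing BNST inhibitory neurons can cause sometimes fatal seizures within one to two months, probably by disinhibiting the basolateral amygdala, and these could pass for withdrawal effects. The risk with caspase, partial lesions or females is uncertain, so pilot the full timeline and allow about eight months once mice are available. Cross homozygous Vgat-Cre breeders to C57BL/6J for heterozygous offspring, and make sure your animal protocol covers ablation, withdrawal and seizures.

- Pilot 100, 200 and 300 nL in three mice each, starting near AP +0.2, ML ±0.9 and DV −4.3 mm from bregma, at 50 to 100 nL per minute. Inject unilaterally for a within-animal comparison, examine at four weeks, and check the smallest effective dose bilaterally in a few more. Follow these and controls to twelve weeks with periodic video EEG, including cage transfers. If they seize, switch to acute chemogenetic inhibition, again checking EEG.
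- Use Cre-positive littermates given a matched Cre-dependent fluorophore virus as controls. Cre-negative mice given caspase are a useful pilot check for nonspecific toxicity.
- Cross ablation or control with alcohol or water, because water groups distinguish withdrawal anxiety from baseline anxiety. Start with about 15 per group to retain 12, enough for large effects only. Balance sexes, randomize and run two cohorts.
- Check mice daily throughout, logging seizures and deaths, and weigh twice weekly. Agree on endpoints with your veterinarian, covering seizures and weight loss, commonly 15 to 20%. Record some home-cage video, since withdrawal also increases excitability.

House mice singly a week before drinking begins. I would offer 20% ethanol and water for three 24-hour sessions weekly, alternating sides and using an empty cage to measure drips. Continuous access is simpler but usually gives lower intake. Record g/kg, preference and total fluid.

Run the open field and elevated plus maze 24 hours after alcohol removal, on separate withdrawal days with drinking in between. Record video EEG during testing, since seizures and their aftermath can resemble anxiety. Finish with sucrose and quinine preference to check taste. If withdrawal effects are weak, vapor exposure produces dependence more reliably.

Confirm loss by blinded Vgat in situ hybridization and NeuN counts, including the neighboring septum, accumbens and preoptic area, with exclusion rules set beforehand. A co-injected Cre-independent fluorophore helps locate injections, because a Cre-dependent marker disappears with the cells.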